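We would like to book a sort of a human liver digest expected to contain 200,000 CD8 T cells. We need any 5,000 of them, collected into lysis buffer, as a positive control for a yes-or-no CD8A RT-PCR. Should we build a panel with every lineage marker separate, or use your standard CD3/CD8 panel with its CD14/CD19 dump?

Our panel was built for blood, and markers can catch extra targets in unfamiliar material. An antibody for doubly phosphorylated myosin light chain, for example, also detects a singly phosphorylated mutant on blots. In liver, a CD14 dump can remove real CD8 T cells, including strong cytokine producers. Estimates differ among labs, so anyone measuring frequency or function should check that fraction in its own channel.

That loss matters when cells are scarce or must be representative. You need any 5,000, and even losing half would leave about 100,000 that serve perfectly well as a source of CD8A RNA. Book the standard panel, and we will sort with the usual dump.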